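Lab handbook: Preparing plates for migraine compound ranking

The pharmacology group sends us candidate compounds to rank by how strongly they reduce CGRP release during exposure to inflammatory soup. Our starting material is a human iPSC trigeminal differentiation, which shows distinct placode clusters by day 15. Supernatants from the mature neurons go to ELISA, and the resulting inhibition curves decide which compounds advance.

1. Around day 15, dissociate the entire dish with Accutase. The flat cells between placodes appear to sustain peptidergic fate. Handpicked clusters lose CGRP, leaving compounds little release to inhibit.
2. Resuspend in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Seed 200,000 total cells/cm² on Matrigel, which together with forskolin limits apoptosis.
3. Mature until at least day 55, avoiding sorting and antimitotics because they could deplete the flat cells.
4. Verify that soup raises release before ranking anything, since evidence across lines is limited.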